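A control that does some of what the treatment does takes that much out of your result. Worm researchers use L-glucose, the unmetabolised mirror image of glucose, to control for the osmotic effects of sugar. Yet it can provoke the same response as ordinary glucose, so subtracting it removes part of a real effect.

Infection researchers meet this when they dissolve drugs in DMSO and polyethylene glycol. These solvents can curb bacteria and inflammation themselves, leaving a drug less disease to relieve. In both cases, the baseline has already moved towards the treated group. Keep that in mind with requests like this one.

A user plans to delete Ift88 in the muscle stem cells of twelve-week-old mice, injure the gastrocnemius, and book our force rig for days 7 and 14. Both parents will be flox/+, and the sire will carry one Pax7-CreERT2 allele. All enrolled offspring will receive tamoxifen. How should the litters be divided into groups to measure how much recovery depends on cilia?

The most plentiful candidates for a control group here receive half the intervention. Cre-positive flox/+ mice look as harmless as the sugar or the solvent, but they lose an allele and make up two thirds of the Cre-positive non-knockouts. Including them would make cilia seem less important than they are.

Losing one Ift88 copy in these cells can reduce both ciliation and regeneration, although the size of the deficit is uncertain. We advise comparing Cre-positive flox/flox mice with Cre-positive +/+ littermates, giving both tamoxifen. Each genotype is one pup in eight, so breed about 80 for ten per group. Leave the heterozygotes out, or book them as a separate partial-loss group.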